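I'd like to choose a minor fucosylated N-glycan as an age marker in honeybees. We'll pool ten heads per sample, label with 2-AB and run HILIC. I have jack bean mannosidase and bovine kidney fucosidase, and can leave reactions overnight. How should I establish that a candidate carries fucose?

Your identification could end up resting on one biological preparation, and those bring along things that their stated activity doesn't count. A virus stock, for instance, can make its strain look feeble, probably through defective particles that titration misses.

Your fucosidase may bring up to about 0.2% β-N-acetylglucosaminidase. Overnight, that probably suffices to take protective GlcNAc off a minor glycan, which mannosidase then degrades. You could end up tracking a "fucosylation marker" with no fucose.

Don't accept a candidate just because it disappears when the enzymes are combined. Buy glucosaminidase and give each of the three enzymes its own aliquot, keeping a fourth undigested. A peak that resists mannosidase but yields to glucosaminidase ends in GlcNAc. Before adopting any marker, confirm by mass that it contains fucose (146.06 Da), and not simply extra GlcNAc (203.08 Da).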